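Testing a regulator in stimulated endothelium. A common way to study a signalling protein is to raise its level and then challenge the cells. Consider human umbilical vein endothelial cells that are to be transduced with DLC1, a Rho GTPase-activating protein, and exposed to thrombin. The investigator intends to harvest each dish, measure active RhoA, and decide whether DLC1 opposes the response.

Harvesting whole dishes pools every membrane of every cell. Overexpressed DLC1 blocks thrombin-induced Rho activation at the basal membrane here, yet the pooled pull-down still shows activation, probably because Rho elsewhere dominates. Instead, observe expressing cells by total internal reflection fluorescence, using low levels of the active-Rho sensor dT-2xrGBD. Acquire images every 10 seconds for 3 minutes before stimulation and 12 minutes afterwards. Express each cell's 2-minute signal relative to its own baseline. Base the verdict on how wild-type DLC1 compares with control cells and the GAP-dead R677E mutant.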